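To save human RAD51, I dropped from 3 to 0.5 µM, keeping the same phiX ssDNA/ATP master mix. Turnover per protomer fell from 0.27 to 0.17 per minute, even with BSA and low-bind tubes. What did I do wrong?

Probably just keeping the same DNA concentration, which raised your DNA-to-protein ratio sixfold. On long ssDNA, human RAD51 turnover peaks near three nucleotides per protomer and falls with excess DNA. Try 0.5 µM RAD51 with sixfold less phiX and the same ATP. The optimum may vary with buffer, so also titrate around 1.5 µM nucleotides.

Three other things could contribute. Filament nucleation depends steeply on protein concentration, so a smaller fraction may be assembled at 0.5 µM, especially on phiX with its secondary structure. BSA and low-bind tubes can't fix that. Unless you made up the volume with storage buffer, you also changed the salt and glycerol, and RAD51 is sensitive to salt. Your total rate also fell nearly tenfold, from 0.81 to 0.085 µM per minute, so a background error of just 0.05 µM per minute would explain the gap.

If less DNA doesn't help, run 0.5, 1, 2 and 3 µM at three nucleotides per protomer with matched storage buffer, subtracting the slope of a no-protein blank. If the gap disappears, it was buffer or background. If turnover climbs to a plateau, assembly is the likely limit, and you can work at the lowest concentration on that plateau. Include 0.5 µM on poly(dT) at the same ratio, since it lacks secondary structure and may let you stay low.

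You can also save protein by shrinking the volume instead. A 10 µL reaction at 3 µM uses the same amount as 60 µL at 0.5 µM and is plenty for a radioactive TLC time course. Just keep the protein and DNA concentrations identical across any samples you compare.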